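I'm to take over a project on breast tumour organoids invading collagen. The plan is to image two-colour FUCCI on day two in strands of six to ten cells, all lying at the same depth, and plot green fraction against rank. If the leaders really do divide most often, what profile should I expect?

Dimmer signal from deeper cells would be the obvious concern, but the depth is constant. What bothers me is having one number for two kinds of cell, since either can obscure a trend in the other. Akt's effect on the few complexes it binds disappears in just this way among all the untouched ones.

Here S cells could obscure G2 cells, so I might see a flat profile and wrongly deny the leaders' advantage.

The relevant fact is that replication can concentrate among followers, which then edge tipward in G2. Leaders can thus rank last for EdU and first for division. Not every lab finds this, so I'll test it. I'll give EdU for 15 to 120 minutes, fix immediately, and identify G2 by cytoplasmic cyclin B1 without phospho-histone H3. Under drift, G2/S should increase tipward, with older, unlabelled G2 cells farthest forward.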